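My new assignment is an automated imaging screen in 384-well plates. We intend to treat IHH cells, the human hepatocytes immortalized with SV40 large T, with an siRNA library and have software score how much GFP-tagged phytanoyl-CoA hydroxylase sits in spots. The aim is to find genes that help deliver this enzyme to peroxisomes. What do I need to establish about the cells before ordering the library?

Ordinarily I would count catalase spots and call the cells competent for import, but that tests the wrong route. Catalase uses peroxisomal targeting signal 1. My enzyme uses signal 2 (PTS2) and needs the receptor PEX7, which IHH cells can lack even with punctate catalase and normal β-oxidation. In such cells my reporter would be diffuse in the negative control wells, and there would be no import for an siRNA to reduce.

I can't assume our cells are affected, since the defect is established in only one IHH-A5 stock. So my first plate will hold untreated IHH and HepG2 cells, stained for endogenous peroxisomal thiolase and catalase. Thiolase is another PTS2 protein, and HepG2 cells import it, so they will show whether the antibody works. I'll draw masks around the catalase spots and compare thiolase intensity inside them with that in the surrounding cytosol.

If both proteins are punctate, I'll confirm that the reporter also reaches those spots and keep IHH. If thiolase alone is diffuse, I'll build the screen in HepG2.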